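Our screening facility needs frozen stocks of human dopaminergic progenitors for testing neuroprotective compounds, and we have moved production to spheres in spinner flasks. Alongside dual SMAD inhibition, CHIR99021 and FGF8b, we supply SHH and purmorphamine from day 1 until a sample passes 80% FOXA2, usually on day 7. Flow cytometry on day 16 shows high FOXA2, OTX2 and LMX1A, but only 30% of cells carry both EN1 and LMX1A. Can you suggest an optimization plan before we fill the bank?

Most teams would keep the FOXA2 checkpoint and screen CHIR and FGF8b doses, but every flask would then share a possibly premature end to Hedgehog stimulation. Cells pass that checkpoint before acquiring full midbrain identity. Leaving purmorphamine in can make many more of them EN1-positive with no change in FOXA2, OTX2 or LMX1A frequency.

Test this first. On day 7, divide one culture between two matched spinners. Follow your normal process in both, except that one continues to receive 2 µM purmorphamine at each feed. Dissociate both on day 16 and use identical gates to measure EN1/LMX1A double-positive events among all intact single cells. Do this for three or more production runs, since the supporting data are sparse and suspension cultures may respond differently.

Replace the FOXA2 trigger with the duration that reliably maximizes this population without sacrificing FOXA2 or OTX2. Exclude a hindbrain shift by checking for OTX2 within the EN1 gate and low GBX2 and KROX20 transcripts. Then refine CHIR and harvest timing individually. Before banking, mature an aliquot and look for EN1 and FOXA2 in its TH-positive neurons.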